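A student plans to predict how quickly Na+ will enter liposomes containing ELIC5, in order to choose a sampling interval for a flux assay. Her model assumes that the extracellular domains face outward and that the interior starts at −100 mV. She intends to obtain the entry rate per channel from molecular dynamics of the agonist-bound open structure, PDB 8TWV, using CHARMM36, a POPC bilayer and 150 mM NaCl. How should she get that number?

When its backbone is held at the deposited coordinates, simulated ELIC5 has the right outward conductance but only about a quarter of the right inward conductance. The real channel conducts about equally both ways.

**1. What would holding the deposited structure open do to her prediction?**

The entry rate is the inward Na+ current divided by the elementary charge, so she would predict initial loading about four times too slow and might sample too sparsely. Checking at positive voltage alone would hide the error. It arises in the extracellular domain, probably because the side fenestrations are too narrow, although Na+ trapping at their acidic residues could also explain it. Deleting the domain is no solution, because that inflates conductance.

**2. How should she prepare the channel instead?**

She should relax the whole protein before fixing its shape. She holds the backbone at 5 kcal/mol/Å² for 5 ns, releases it over 20 ns and equilibrates for 25 ns. Then comes the step that matters most, four replicates of about 1 µs each with the backbone free and no voltage. Restraints of 0.25 kcal/mol/Å² keep the agonist bound.

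After the RMSD levels off, at around 500–600 ns, she selects at least two snapshots whose pores are still open and hydrated. She restrains each backbone to its snapshot at 5 kcal/mol/Å² and runs three 150 ns replicates at each of 0, ±100 and ±250 mV. Two snapshots require 30 runs, totalling 4.5 µs.

**3. What should she expect, and which value goes into the liposome model?**

Comparing both polarities with recordings, she should find inward conductance close to experiment. The outward-to-inward ratio drops by more than half, but some asymmetry persists because outward conductance becomes roughly 75% too large. Her assay depends on entry, so she should use the relaxed channel's Na+ current at −100 mV, converting each picoampere to about 6.2 million ions per second.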